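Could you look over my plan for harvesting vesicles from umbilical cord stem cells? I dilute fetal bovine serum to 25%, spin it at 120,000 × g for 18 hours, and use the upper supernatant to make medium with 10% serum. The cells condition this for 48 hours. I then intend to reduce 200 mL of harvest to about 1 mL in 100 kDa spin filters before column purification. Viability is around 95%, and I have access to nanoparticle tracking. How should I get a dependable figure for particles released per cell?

Particle counts in conditioned medium come from two sources: material released by the cells, and bovine vesicles, lipoproteins and aggregates left in the serum. The first depends on how well the cells grow. It can fall when serum is depleted through a 100 kDa membrane, because the filtrate lacks most of the protein and much of the growth factor activity, even though cells fed on it may remain viable.

Your serum is depleted by ultracentrifugation, which can preserve growth at 10%. Your filters come in only after the cells have finished with the medium, so they cannot deprive the culture of anything. Go ahead as planned.

1. Prepare enough serum from one lot for the whole experiment. Draw off the supernatant without disturbing the loose pellet, and sterile-filter it.
2. Mix 40 mL of this 25% preparation with 60 mL of basal medium for every 100 mL you need.
3. Rinse the cells and add the medium. Incubate an equal volume in empty flasks for the same 48 hours.
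4. At harvest, count the cells and record viability. A small parallel culture in untreated 10% serum provides the routine growth reference.
5. Clear both media at 300 × g for 10 minutes and then at 2,000 × g for 20 minutes.
6. Concentrate both in your spin filters, purify the retained material on the column, and bring the pools to equal volumes.
7. Track particles with identical camera and detection settings.
8. Calculate yield per cell as (conditioned concentration − cell-free concentration) × pool volume / cell number. Also report the ratio of the two concentrations as a guide to purity.
9. Repeat with independent cultures to see how much the figure varies.

The cell-free flasks matter most here. Ultracentrifugation leaves appreciable bovine background, which you would otherwise credit to your cells.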